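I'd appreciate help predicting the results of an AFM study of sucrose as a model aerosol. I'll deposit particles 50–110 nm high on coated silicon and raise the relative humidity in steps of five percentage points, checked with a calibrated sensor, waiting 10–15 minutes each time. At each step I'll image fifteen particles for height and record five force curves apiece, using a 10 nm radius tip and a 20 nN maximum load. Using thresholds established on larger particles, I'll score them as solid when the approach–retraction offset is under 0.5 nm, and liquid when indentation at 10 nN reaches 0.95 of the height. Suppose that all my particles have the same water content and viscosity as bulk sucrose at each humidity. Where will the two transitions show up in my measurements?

Expect the solid-to-semisolid transition at roughly 20–25% relative humidity and the semisolid-to-liquid transition at roughly 60%, each uncertain by about one humidity step, assuming room temperature.

Water plasticises amorphous sucrose, bringing it through its glass transition, around 10¹² Pa s, near the first of those humidities. As it begins to relax during a force curve, the approach–retraction offset will rise above 0.5 nm. Indentation then deepens with humidity until, at viscosities of roughly 10²–10³ Pa s, the tip passes essentially to the substrate.

A shorter particle does need less penetration to reach 0.95 of its height, so could the borrowed threshold call it liquid too early? A severalfold reduction in height might let it qualify at roughly ten times the viscosity. However, sucrose viscosity falls about tenfold per five humidity points in this region, so that shift is comparable to your resolution. At the solid boundary, indentation is only a few nanometres, and height matters even less. You can keep both thresholds and report each transition as the interval between the steps that bracket it.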